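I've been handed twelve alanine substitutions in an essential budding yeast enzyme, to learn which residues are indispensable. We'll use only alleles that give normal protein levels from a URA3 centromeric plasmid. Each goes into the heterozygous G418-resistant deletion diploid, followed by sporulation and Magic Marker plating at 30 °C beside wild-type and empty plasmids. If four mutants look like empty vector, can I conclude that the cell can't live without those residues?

The obvious objection is that the mutant proteins might simply be degraded, but we're admitting only alleles with normal abundance.

What concerns me more is that I'd be separating "a little" from "none" with a bulk assay that has its own background. Such assays tend to lump the weakly active with the dead, however well the fully active control performs. Point mutants are quite likely to be weakly active, and their small colonies could pass unnoticed among cells that escape selection. I'd end up calling a helpful residue indispensable, and throwing away useful partial alleles.

In gene replacement tests, this plating can miss roughly a third of real rescue, and sometimes misses the wild-type gene itself. Background is probably part of the explanation. Results from other labs are mixed, and I don't know the rate for point mutants, so I have to check before concluding anything.

I'll dissect tetrads for all four, and for any borderline mutant, with both control plasmids. The spores will get a week on nonselective medium. Twenty tetrads each is a start, but I want about fifteen plasmid-bearing wild-type spores, as evidence that enough deletion spores had their chance. Any small or third survivor that resists G418, grows without uracil and fails on 5-FOA counts as rescued. If these recur, the substitution is tolerated. I'll call it lethal only when there are none, with the wild-type plasmid rescuing and empty vector giving no live deletion spores.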